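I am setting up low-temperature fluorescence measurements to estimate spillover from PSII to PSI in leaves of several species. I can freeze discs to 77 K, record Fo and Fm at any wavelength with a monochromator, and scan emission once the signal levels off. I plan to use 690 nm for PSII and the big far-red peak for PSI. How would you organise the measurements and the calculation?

Let a pilot scan choose your PSI wavelength. PSII contributes directly at the far-red peak, and its variable fluorescence looks just like spillover. Going far to the red also fails, because PSI's band dies away sooner than PSII's tail.

Pretreat with weak far-red light for 30 minutes. For each species, determine R = Fv/Fm at 690, 730, 740, 750, 760, 770 and 780 nm on fresh, matched, replicated discs, and scan the Fm spectrum. Work wherever R bottoms out. Expect about 750 nm, although that figure rests on few flowering plants in State 1, so trust your own scan.

Next, account for the PSII light still present. Write its fraction as γ(λ) = (a + bλ)/Fm(λ) and fit the six far-red ratios to R = γR690 + (1 − γ)RI. The unknowns are a, b and RI, which is Fv/Fm for PSI by itself. Your curve should fall and rise with the data, and RI should sit under every point.

Finally, S = (R/R690 − γ)/(1 − γ) is the part of PSI fluorescence at Fm owed to spillover. Quote it alongside the values obtained as γ runs from 0 to 0.20.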